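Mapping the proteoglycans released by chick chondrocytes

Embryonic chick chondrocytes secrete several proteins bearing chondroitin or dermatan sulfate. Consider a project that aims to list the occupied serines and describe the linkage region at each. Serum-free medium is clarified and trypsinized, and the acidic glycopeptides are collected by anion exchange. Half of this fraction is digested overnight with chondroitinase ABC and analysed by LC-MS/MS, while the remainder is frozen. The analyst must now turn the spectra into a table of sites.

A table drawn from a hexasaccharide search alone could omit occupied sites. Even clarified medium contains nucleic acids, which bind the exchanger and inhibit the lyase. The commonest remnant may then be an octasaccharide that the software was never told to find. Removing nucleic acids is therefore the most important step in preparing the frozen half.

1. Desalt it and incubate with benzonase at 37 °C for two hours in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2.

2. If the first digest contained abundant nonsulfated oligosaccharides, compare their fragmentation with hyaluronan and chondroitin standards. Hyaluronan may compete for the lyase, although this is less certain. Where it is present, add Streptomyces hyaluronidase, which spares chondroitin, at 300 mU per 20 µg of glycosaminoglycan hourly for four hours, then leave overnight.

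3. Inactivate by heating, wash the fragments through an ultrafilter, and only afterwards add chondroitinase ABC.

4. Search serine for 993.2809 + 379.1115n + 79.9568s Da, where n is zero to four extra disaccharides and s is the sulfate count. Allow sialic acid (291.0954 Da), and trim the list using verified spectra. Search the original run this way too.

5. Compare treated and untreated material, summing each remnant size over charge states, adducts and sulfate losses. After thorough cleanup, hexasaccharides can make up roughly nine tenths of the linkage signal.

6. In negative mode, extract m/z 458.06, which shows both singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides are below about 1% of released products and nothing longer remains.

Evidence for the size of this effect is narrow, and samples with little nucleic acid should give mainly hexasaccharides anyway. Let the paired digests settle the matter before attributing long remnants to chondrocyte biology.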